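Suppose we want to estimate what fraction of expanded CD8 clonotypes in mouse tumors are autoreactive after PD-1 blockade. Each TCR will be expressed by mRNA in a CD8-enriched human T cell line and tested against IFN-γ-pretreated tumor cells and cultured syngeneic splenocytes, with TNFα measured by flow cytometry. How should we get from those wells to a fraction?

Begin with how a clonotype enters the numerator: it must both recognise splenocytes and produce the marker we measure. In one such human line, at least, some self-reactive mouse TCRs leave TNFα near background on splenocytes while clearly raising surface CD107a, which reports degranulation.

Among N tested clonotypes, let T be the number responding to splenocytes by TNFα, and C the number responding by CD107a only. The detectable autoreactive fraction is then (T + C)/N. Reading TNFα alone gives T/N, which falls short by C/N.

The tumor wells cannot establish that C is zero. Pretreatment raises MHC class I, and these same receptors do give TNFα on pretreated tumor. C therefore has to be measured on the splenocytes.

To obtain it, coexpress mouse CD8α/β and include anti-human CD107a-APC at 1:40 during coculture. Add brefeldin A (GolgiPlug) and monensin (GolgiStop) at 1:1000 each after an hour, and stain at hour five. With medium-only wells as a baseline, count each clonotype once if either marker clearly exceeds an irrelevant TCR on the same splenocytes. We will report (T + C)/N as the splenocyte-reactive fraction.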